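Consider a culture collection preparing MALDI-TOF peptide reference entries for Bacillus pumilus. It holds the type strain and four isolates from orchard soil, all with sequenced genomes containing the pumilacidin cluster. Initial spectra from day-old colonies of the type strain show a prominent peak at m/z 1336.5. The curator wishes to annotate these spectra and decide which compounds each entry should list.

Each entry should list what that strain demonstrably makes. Copying genome predictions overstates the profile, because the type strain can yield plantazolicin, near 1336.5, without detectable pumilacidin. How common such deficiencies are is unknown, so every strain needs measuring.

Grow all five beside an established pumilacidin producer on LB, tryptic soy and glucose–glutamate media, sampling across 8–72 hours. Wash cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, and analyze washes and supernatants separately. Acquire positive reflector spectra over m/z 800–3500 with cyano-hydroxycinnamic acid.

Judge pumilacidin from the cell wash, where it forms a series spaced by 14 Da around 1050–1150. Supernatants carry little of it and commonly show bacillibactin at 883.4, which does not distinguish species. Support assignments with medium blanks, fragmentation and adducts at +22 and +38 Da, leaving other peaks unassigned.

If the series is absent throughout, verify that the producer showed it and that protein fingerprinting confirms the strain's species. Then enter pumilacidin as not detected under the conditions tested.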